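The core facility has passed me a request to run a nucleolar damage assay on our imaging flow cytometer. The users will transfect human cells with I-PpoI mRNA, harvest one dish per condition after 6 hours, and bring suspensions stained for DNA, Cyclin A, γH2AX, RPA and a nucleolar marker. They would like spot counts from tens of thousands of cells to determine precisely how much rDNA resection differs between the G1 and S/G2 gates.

Collecting more events will tighten the error bars, but the harvest time determines what difference is left to measure. Nucleolar RPA belongs mostly to S/G2 during the first couple of hours and spreads to G1 from around hour four, perhaps because the enzyme keeps reopening repaired sites. At hour six I could measure a misleadingly small difference very precisely.

I will ask for harvests at 0, 1, 2, 4 and 6 hours, or just at 2 if they can manage only one. Within each gate I will check that early γH2AX is comparable, then select damaged cells. My spot mask must cover the nucleolus and its border, and an inactive-nuclease tube will set the cutoff. The readout is RPA-positive damaged events divided by all damaged events, per gate and harvest. I also want CtIP-depleted and phospho-RPA2 controls.

Since their line and our optics may shift the window, I will base the answer on the first harvest with damage in both gates and detectable S/G2 RPA. Any later G1 increase gets its own description.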